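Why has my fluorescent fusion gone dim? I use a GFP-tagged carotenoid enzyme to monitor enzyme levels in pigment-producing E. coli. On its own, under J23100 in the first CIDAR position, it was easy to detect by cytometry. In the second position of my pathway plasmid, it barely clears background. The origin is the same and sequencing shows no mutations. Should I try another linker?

Suspect the promoter's junction first. Your move changed its upstream scar from A to E. Polymerase contacts those bases, and that swap alone can weaken J23100 more than tenfold, which no linker will repair. Put the unit back behind A if you can. Otherwise, insert 36 random bases between scar E and the promoter, measure about two 96-well plates of clones, and keep one that matches your original fluorescence. Don't substitute an untested "neutral" spacer, since spacers affect transcription unpredictably too. Retest and sequence your pick, then verify it in the full pathway.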